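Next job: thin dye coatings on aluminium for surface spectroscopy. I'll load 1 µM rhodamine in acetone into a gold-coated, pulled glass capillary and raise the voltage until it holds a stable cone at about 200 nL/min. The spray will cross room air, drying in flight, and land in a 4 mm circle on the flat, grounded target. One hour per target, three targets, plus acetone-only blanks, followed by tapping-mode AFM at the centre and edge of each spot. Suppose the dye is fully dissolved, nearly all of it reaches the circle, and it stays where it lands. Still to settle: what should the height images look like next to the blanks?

Consider first how much dye arrives. An hour delivers 12 µL containing 12 pmol, or about seven trillion molecules, over 12.6 mm². That is roughly 0.6 molecules per square nanometre, approaching one flat-lying layer, with a mean thickness of roughly 0.3 to 0.4 nm.

The main question is whether the molecules arrive separately. A rhodamine molecule leaves the cone in a droplet perhaps 1 to 2 µm across, with hundreds to a few thousand companions. If that droplet simply dried, it would leave a particle roughly 7 to 14 nm across, and your images would be covered in grains.

However, the molecule is in a highly charged droplet. The dye flow corresponds to only 0.3 nA of singly charged ions, against a likely spray current of several to tens of nanoamperes, so charges considerably outnumber dye molecules. As the acetone evaporates, within roughly a millisecond, the droplet repeatedly reaches its charge limit and sheds much smaller ones. Cationic rhodamine favours the charged surface from which these form, so it tends to leave in a tiny droplet with few or no companions, or escape as an ion. Some parent residues may survive, but clumps are unlikely to dominate at this dilution.

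The molecule then lands dry, with no pool of solvent to carry it into a drying ring, and its charge is compensated through the thin native oxide. Since you suppose that it stays put, it cannot gather into crystals while waiting for the AFM.

I would expect the height images to look much like the blanks at both centre and edge, showing the aluminium's own grains and scratches with little added roughness and at most occasional small particles. A conformal coating this thin will be hidden by the metal's relief, so use fluorescence or your surface spectra to confirm that the dye is there.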